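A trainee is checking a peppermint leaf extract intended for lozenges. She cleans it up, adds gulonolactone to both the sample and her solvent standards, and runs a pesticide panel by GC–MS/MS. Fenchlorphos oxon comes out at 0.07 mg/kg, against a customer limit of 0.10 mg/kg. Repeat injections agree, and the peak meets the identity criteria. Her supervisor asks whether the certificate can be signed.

Most people would first compare 0.07 with 0.10 and sign, expecting any matrix effect to push an oxon upward.

**Why is that unsafe?**
Fenchlorphos oxon and paraoxon-methyl can show only about half their real concentration against solvent standards, even with gulonolactone in every vial. The protectant may itself depress them when matrix is present, although it helps compounds such as deltamethrin. Provisional doubling gives 0.14 mg/kg, so she should hold the lot.

**How can she tell whether peppermint behaves this way?**
She must test it, since the evidence is narrow and the mechanism unproven. She prepares equivalent solvent standards (A), post-cleanup spikes (B) and pre-extraction spikes (C) around the limit, in triplicate, with and without protectant, and subtracts unspiked responses. Low C/B indicates preparation losses. Low B/A indicates suppression during measurement, and implicates the protectant if omitting it restores the ratio.

**What belongs on the certificate?**
She reports a fresh result from protectant-free injection, matrix-matched calibration or standard addition, once independent spikes at the limit recover 70–120% with RSD no greater than 20%. The doubled figure is only an estimate.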